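It is easy to misname a stem cell in a fly embryo's thorax because it bears the expected marker, Eagle, in the position familiar from the abdomen. The thorax has an extra Eagle-positive cell in that very spot, and another stain is needed to distinguish it.

In mouse colon, the usual markers for dendritic cells also select certain macrophages, inflating the count, although those markers serve well in the small intestine. Both identification rules fail a short distance from where they work, because the inhabitants change.

**Worked case**

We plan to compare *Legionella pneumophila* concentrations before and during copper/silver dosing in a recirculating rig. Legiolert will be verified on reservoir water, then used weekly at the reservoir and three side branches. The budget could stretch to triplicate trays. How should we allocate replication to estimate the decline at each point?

Here too, a rule checked in one compartment is exported to others, where unrelated populations may satisfy it. Well colour or turbidity is the marker, a branch is the thorax or colon, and another bacterium is the extra cell. Its contribution would recur in all three trays, giving a precise overestimate that could hide a real decline.

One branch can yield repeatedly saturated, largely false trays while the reservoir's positives are true. Fund confirmation of every tray before adding replicates. Before disposal, test randomly selected positive wells of both sizes by species-specific PCR. If all n confirm, the one-sided 95% lower bound on the true fraction is 0.05^(1/n), or 55% for five wells and 74% for ten. If any fail, test the remainder and recalculate. Do not multiply the most probable number by the confirmed fraction, because it is nonlinear in the well count.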